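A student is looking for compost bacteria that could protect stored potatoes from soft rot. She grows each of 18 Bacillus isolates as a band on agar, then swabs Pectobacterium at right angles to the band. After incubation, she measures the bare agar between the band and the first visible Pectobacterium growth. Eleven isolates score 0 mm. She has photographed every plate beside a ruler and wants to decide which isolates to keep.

**1. Can she discard the eleven?**

Not yet. Her measurement stops at the first growth, but an indicator can grow beside an active producer and be inhibited farther away. This paradoxical zone is known from Klebsiella pneumoniae against Streptomyces on ISP7 agar. Its frequency with Bacillus is unknown, so she needs to look.

**2. How should she score them?**

She should compare each entire streak with a control on Bacillus-free agar of the same medium and age. If she lacks even controls, she must repeat the assay, swabbing all plates uniformly from a 0.5 McFarland suspension. She then labels each stretch as normal, impaired or absent growth, counting only thinning beyond the variation among replicate controls. Each length is its end distance minus its start distance from the band, with complete and partial inhibition totaled separately.

**3. Suppose a streak is bare only between 12 and 29 mm. What follows?**

That is 17 mm of complete inhibition despite a zero gap. She should keep the isolate and retest with fresh inoculum. Only a streak matching its control throughout justifies "inactive under these conditions."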